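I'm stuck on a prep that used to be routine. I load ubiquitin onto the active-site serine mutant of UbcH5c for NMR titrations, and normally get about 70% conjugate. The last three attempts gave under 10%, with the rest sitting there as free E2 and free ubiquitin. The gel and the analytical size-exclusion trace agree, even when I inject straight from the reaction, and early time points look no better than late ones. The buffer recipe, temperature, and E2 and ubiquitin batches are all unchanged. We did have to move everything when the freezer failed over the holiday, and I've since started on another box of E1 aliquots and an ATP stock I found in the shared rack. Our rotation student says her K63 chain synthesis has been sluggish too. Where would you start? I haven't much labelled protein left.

I'd start with the E1, with the ATP a close second. Both changed, and either could also explain the slow K63 synthesis if your student shares them. E1 tolerates thawing poorly, and loading a serine is so much slower than loading the native cysteine that lost activity really shows. The ATP could be hydrolysed, mislabelled or never neutralised. Your early time points and direct injections argue against the ester forming and then being lost.

Use no more labelled protein until you've tested both. Make fresh 100 mM ATP, adjusted to pH 7, and borrow or buy E1 that wasn't in that freezer. Set up four 20 µL reactions with unlabelled serine mutant and ubiquitin under your usual conditions, pairing each E1 with each ATP, and see which swap restores the yield. For a quicker read, use about 100 nM E1, 5 µM wild-type UbcH5c and 20 µM ubiquitin, sampling at 1, 5 and 15 minutes for a non-reducing gel. Watch the earliest sample, because weak E1 can catch up.

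If fresh ATP fixes it, bin the shared stock. If the E1 is responsible, replace that box, though three to five times more may get you through meanwhile if it retains some activity. If all four fail, remake the buffer and magnesium stock and check the pH of the complete reaction at working temperature. Then try E2 and ubiquitin that escaped the thaw, since yours were moved too.

Don't throw out the failed reactions. Your labelled protein is probably still usable, so recover it by size exclusion and check it with a quick HSQC, plus an intact mass if it spent long at high pH. Once a small pilot with that material is back near 70%, scale up with exactly the same E1 and ATP.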